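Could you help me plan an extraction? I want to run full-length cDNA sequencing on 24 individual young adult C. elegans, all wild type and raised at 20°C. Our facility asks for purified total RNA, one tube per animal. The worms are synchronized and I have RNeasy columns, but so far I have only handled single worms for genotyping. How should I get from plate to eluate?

Bead-mill each worm intact, and leave out the warm detergent and proteinase K incubation used for genotyping. That incubation can substantially degrade RNA without lowering yield, even when shearing and a column follow. Milling alone recovers about as much RNA and leaves it essentially intact.

Treat these settings as starting points.

1. Place one washed worm in 350 µL of RLT containing 1% beta-mercaptoethanol, with a 5 mm RNase-free steel bead. Confirm the transfer.
2. Immediately run a TissueLyser at 20–30 Hz for 2 minutes at room temperature. Reverse the rack and repeat.
3. Spin for 3 minutes at full speed.
4. Mix the supernatant with an equal volume of 70% ethanol, purify on RNeasy, and elute in the smallest permitted volume.

The integrity evidence is limited to pooled animals, and one worm gives too little RNA for dependable routine checks, so warn your facility. Pilot on triplicate pools of about 30, measuring yield by fluorometry and seeking an RNA Quality Number of at least 8 by capillary electrophoresis. Run a control pool with your 24 animals, then inspect each individual's cDNA sizes and gene-body coverage.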